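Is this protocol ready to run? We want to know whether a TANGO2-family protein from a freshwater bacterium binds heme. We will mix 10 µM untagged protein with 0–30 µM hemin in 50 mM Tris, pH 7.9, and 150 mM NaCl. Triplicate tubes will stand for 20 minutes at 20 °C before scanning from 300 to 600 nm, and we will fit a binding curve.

Best answer: The usual objection is that a His-tag can bind heme itself, but your protein has no tag. I would look instead at your use of one short wait for a subject whose pace is unknown. Whatever responds after the cutoff is recorded as unresponsive, however many replicates agree. Stimulated horse blood, for unknown reasons, reaches its peak oxidative burst much later than is reported for several other mammals, so recordings of borrowed length stop while it is still climbing.

All your tubes share that 20-minute cutoff. The titration could be flat throughout, and you would report a binder as a nonbinder.

With ferric hemin, a protein of this family can take more than four hours to show a Soret peak. DTT brings the peak forward and enlarges it, possibly by reducing the iron. The evidence comes mainly from one bacterial homolog, so time your own before titrating.

Mix 10 µM protein with 10 µM hemin, with and without 5 mM fresh DTT, and age hemin-only and protein-only controls alongside both. Keep everything dark, scanning immediately, at 30 minutes and hourly for six hours. Subtract the controls and follow 412 nm. Then run your titration under the better condition, giving every tube the time needed to plateau.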